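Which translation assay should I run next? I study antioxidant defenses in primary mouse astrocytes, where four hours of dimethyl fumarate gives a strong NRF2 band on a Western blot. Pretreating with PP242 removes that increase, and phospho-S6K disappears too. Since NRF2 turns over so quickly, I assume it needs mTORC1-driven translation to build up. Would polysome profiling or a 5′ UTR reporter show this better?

Best answer: Hold off on both until you know mTOR is responsible. In HEK293T cells, PP242 can block NRF2 induction while Torin1, rapamycin and starvation spare it, so rapid turnover doesn't guarantee mTORC1 dependence. That evidence is thin and labs disagree, so check your astrocytes.

Run all four treatments and vehicle, each with and without fumarate. Prioritize Torin1, a chemically different active-site inhibitor, matching PP242's suppression of phospho-S6K and phospho-4E-BP1. Compare each loading-normalized NRF2 increase with vehicle's. A block unique to PP242 is probably off-target. If Torin1 blocks too, confirm genetically.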